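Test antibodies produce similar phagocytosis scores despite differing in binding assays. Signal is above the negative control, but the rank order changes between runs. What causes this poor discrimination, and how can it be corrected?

The likeliest cause is saturation: at a high antibody concentration, weak and strong binders both coat the target enough for maximal uptake, so noise determines the ranking. The main possibilities, in order, are:

1. Antibody is in excess. Replace single concentrations with eight-point, fourfold dilutions from about 10 µg/mL, and compare EC50 or area under the curve.
2. Uptake has reached its ceiling. Shorten the incubation, lower the antigen density, which also reduces avidity effects, and adjust the target-to-cell ratio, starting near 10:1 for beads.
3. Assay variation exceeds the real differences. Standardize cell density and passage or donor, run triplicates, and normalize to a reference curve on every plate.
4. Surface binding is being scored as uptake. Include a 4°C or cytochalasin D control, and use a pH-sensitive label or counterstain external targets if that signal is high.

The quickest test is to titrate the strongest and weakest binders together at two incubation times, such as one and four hours. Separation on dilution indicates antibody excess, separation only at the early time indicates an uptake ceiling, and scattered replicates indicate poor precision.

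If precise, complete curves still overlap across three runs, report the antibodies as comparable in this assay. Phagocytosis also depends on epitope, subclass and Fc glycosylation, so it need not follow affinity.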